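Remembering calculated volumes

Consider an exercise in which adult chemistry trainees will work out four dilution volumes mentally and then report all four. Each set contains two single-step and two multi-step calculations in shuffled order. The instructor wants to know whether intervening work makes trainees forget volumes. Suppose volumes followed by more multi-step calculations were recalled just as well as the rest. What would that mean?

It would not yet show that nothing is forgotten. In these sets, the volumes that wait longest tend to come from easy calculations. Children aged 7 to 11 recall short-sum answers better than long-sum answers, which can hide forgetting. In adults doing dilutions, this is a risk to check.

Measure any such cost by comparing single-step and multi-step volumes at the same position with the same later calculations, most simply the last. Then judge forgetting by comparing delays only among volumes that share both their position and their own calculation length.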